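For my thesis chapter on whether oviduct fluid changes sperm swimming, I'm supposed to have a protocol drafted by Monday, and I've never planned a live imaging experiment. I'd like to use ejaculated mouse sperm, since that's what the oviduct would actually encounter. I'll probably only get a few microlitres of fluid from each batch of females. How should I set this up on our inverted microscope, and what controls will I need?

I'd recover sperm from the uterus at a fixed time, 30 to 60 minutes after mating, then film each sample with and without oviduct fluid. This is the practical source of ejaculated mouse sperm, since electroejaculation is unreliable. Check that your animal approval covers it, and practise on cauda epididymal sperm, which are also your fallback, although they haven't met seminal fluid.

Collect oviduct fluid beforehand from unmated females at the same stage, around ovulation. Spin out the cells, pool it and freeze single-use aliquots. On the day, release the uterine contents into warm HEPES-buffered HTF with 4 mg/ml BSA, allow ten minutes for dispersal, and dilute to about 2 million sperm per ml.

Fresh ejaculated mouse sperm tend to stick to glass by their heads despite BSA, so fluid that changes stickiness could seem to change swimming. Try dipping warm, clean coverslips in molten 0.5 to 1% agarose in water, drying them, then rehydrating with warm medium and draining before use.

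Mix 4 µl of sperm with 1 µl of fluid using a wide-bore tip. Sandwich this between the coated faces with 100 µm spacers, since shallow chambers restrict mouse sperm, and surround it with mineral oil to prevent evaporation. Use 10x phase contrast at 37°C, recording five fields for two seconds each at 60 frames per second or more. Film at about 0, 30 and 60 minutes, aiming for 200 tracks per condition. To follow capacitation, use bicarbonate-buffered HTF under 5% CO2 and continue to 90 minutes.

Your essential controls are medium alone and medium thickened with methylcellulose to approximate the diluted fluid, because viscosity itself changes swimming. Match protein, pH and timing as closely as you can, and randomise the filming order. Add capacitated sperm as a positive control for detecting hyperactivation, and save heat-treated fluid for following up an effect.

Track free swimmers blind with CASA or TrackMate, choosing curvilinear velocity as your main outcome and reporting linearity, percent motile and percent attached alongside it. Plan provisionally on six males and three independent fluid pools, comparing treatments within each male, since individual sperm aren't independent replicates. Before spending any fluid, confirm that fresh ejaculated sperm in medium alone keep swimming for the full hour in your chamber, with about 10% or fewer attached. Cauda sperm barely stick in BSA, so they can't test the coating.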